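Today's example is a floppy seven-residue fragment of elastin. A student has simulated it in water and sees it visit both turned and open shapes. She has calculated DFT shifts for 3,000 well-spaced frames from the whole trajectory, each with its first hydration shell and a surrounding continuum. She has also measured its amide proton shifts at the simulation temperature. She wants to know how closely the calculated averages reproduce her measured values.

Should those waters worry us? They would if she were trying to distinguish two shapes from about five frames each. Every frame would then bring its own accidental arrangement of water, and the scatter could swamp the difference between shapes. For that job, we would use a continuum alone.

But she is averaging 3,000 frames. The uncertainty of her mean falls with the square root of the number of independent frames, so the accidents of water placement largely wash out, as they do in the NMR tube. What remains is the real effect of hydrogen bonding to water. She needs that effect, because a continuum alone puts amide proton shifts too low.

She therefore proceeds in the ordinary way. She keeps the shell, converts each shielding using δ = σ(reference) − σ + δ(reference), averages over frames, and compares each proton with its measured value. Groups report mixed success with solvent treatments, so check convergence when you do this yourselves. Split the trajectory into long blocks and see whether their means agree.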